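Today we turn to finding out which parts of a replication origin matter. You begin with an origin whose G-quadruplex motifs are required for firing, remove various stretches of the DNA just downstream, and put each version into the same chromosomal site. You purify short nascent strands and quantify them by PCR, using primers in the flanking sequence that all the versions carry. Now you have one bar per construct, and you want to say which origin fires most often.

Read those bars hastily and you will give the shortened origins too much credit. Each deletion has brought your amplicon closer to the motifs. Although the strands are a kilobase or more long, their abundance forms a peak, and moving less than 200 bp can change the signal about twofold.

So hold the distance constant, even if you need different primers. Count downstream along the G-rich strand from the 3′ end of the last required motif. Choose a distance D, perhaps 330 bp. If L bases precede the shared flank, centre an insert-specific amplicon D − L bases into it, matching constructs within about 20 bp. Calibrate each pair on that line's genomic DNA, normalise to a strong endogenous origin with allowance for copy number, and measure background about 5 kb away.

The twofold figure has little evidence behind it, so never use it as a correction factor. Instead, plot several distances in at least two clones. Overlapping profiles suggest equal strength. If a profile shifts or broadens, no single amplicon can rank that origin.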